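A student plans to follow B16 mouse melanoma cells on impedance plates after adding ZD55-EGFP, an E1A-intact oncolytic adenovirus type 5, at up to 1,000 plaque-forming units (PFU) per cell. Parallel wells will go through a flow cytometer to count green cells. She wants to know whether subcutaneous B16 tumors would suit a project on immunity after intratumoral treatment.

**1. What will her instruments show, and what will they miss?**

They will show essentially no killing or EGFP. Nevertheless, the cultures make the early viral protein E1A and increase surface MHC I and CD80. In immunocompetent mice, injected tumors respond strongly through CD8 T cells, which neither instrument is measuring.

**2. Would finding E1A explain the missing fluorescence?**

No. New E1A demonstrates entry that the reporter overlooked. Infection might halt early in many cells, or it might reach only a few, and a blot cannot separate those possibilities.

**3. How should she choose her model?**

An unfamiliar line calls for a small efficacy pilot, since E1A is not known to predict response. She would inject tumors of about 80 mm³ in immunocompetent mice with 7.5 × 10^8 PFU in 50 μL daily for five days, alongside vehicle controls. This measures response directly, though its merit relative to other screens is untested. For B16 with ZD55 the answer is already known, so she should use B16.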